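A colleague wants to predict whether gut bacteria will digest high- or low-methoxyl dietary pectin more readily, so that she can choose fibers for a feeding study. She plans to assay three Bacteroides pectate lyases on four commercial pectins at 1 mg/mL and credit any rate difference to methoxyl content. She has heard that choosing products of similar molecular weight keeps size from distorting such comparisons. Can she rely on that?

Without attention to size, she could choose the wrong fiber. Some lyases work faster on smaller products, at times enough to outweigh methylation. Matching sizes is a sensible first attempt with four pectins, but it may or may not deliver a clean comparison. Matched products can still differ in galacturonic acid content, which also predicts activity. Matching also does nothing about concentration: where Km differs far more than Vmax, a clear preference in dilute solution can be gone in a concentrated one.

I recommend the following sequence.

First, she should determine methylation, size distribution, galacturonic acid and acetylation for her actual lots, and base any matching on those values.

Second, she should test each enzyme, since gut lyases need not behave like others. She can sonicate part of a high-methoxyl pectin, confirm shortening with methylation preserved, and run it against the untreated portion and polygalacturonic acid at 0.1 and 2 mg/mL. If shortening changes the rate, her size-matched comparison can provide a provisional answer.

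Third, since a feeding study rests on the outcome, she should gather about fifteen characterized pectins, with no rhamnogalacturonans. Workable conditions are 0.5 mg/mL substrate, 50 mM Tris at pH 8.0 and 1 mM calcium chloride. She should model activity using standardized molecular weight, methylation, squared methylation, galacturonic acid and acetylation. The panel must avoid a strong correlation between size and methylation, and the conclusion should withstand removal of any one pectin.

Fourth, she should measure rates between 0.01 and 2 mg/mL on high-molecular-weight pectins of about 0, 55 and 80% methylation. After examining the curves for inhibition at the top, she can compare Km and Vmax/Km, keeping only the latter for unsaturated curves.

I would approve the matched comparison as a pilot, and hold the choice of fibers until the regression and curves agree over a stated concentration range.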